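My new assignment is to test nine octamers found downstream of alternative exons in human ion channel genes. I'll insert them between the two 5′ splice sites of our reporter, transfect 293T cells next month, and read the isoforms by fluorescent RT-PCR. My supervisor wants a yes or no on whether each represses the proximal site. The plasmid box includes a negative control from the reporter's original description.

Ordinarily I'd subtract that negative control, but published controls can themselves repress the proximal site in 293T cells. I could end up answering "no" for real repressors. Extra replicates would only measure the same offset more precisely.

Instead I'll clone eight unrelated octamers, screened against exonic enhancers, silencers and conserved intronic motifs, and transfect them in triplicate with my candidates. Their disagreement will be visible, even though this approach isn't proven more accurate. Using distal / (distal + proximal), I'll give a firm yes only to candidates that beat the controls' average at p < 0.01, clear their spread and exceed the most suppressive one.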